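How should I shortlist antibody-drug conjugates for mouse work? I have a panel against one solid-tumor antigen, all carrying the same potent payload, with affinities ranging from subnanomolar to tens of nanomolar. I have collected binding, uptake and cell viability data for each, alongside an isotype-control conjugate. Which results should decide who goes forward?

A quick shortlist of those that outkill the isotype could omit your best drug. Nonspecific killing can occur at concentrations where a moderate, fast-dissociating binder barely occupies its target. In animals, that binder may penetrate tumors further and clear more slowly. Advance every well-made conjugate that internalizes and binds cells specifically, titrating well above Kd. Then compare xenografts at matched drug loading and equimolar doses, including isotype, and lower doses threefold until candidates separate. Follow blood levels for at least three weeks and regrowth for six to seven. The evidence is narrow, so let those animals decide.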